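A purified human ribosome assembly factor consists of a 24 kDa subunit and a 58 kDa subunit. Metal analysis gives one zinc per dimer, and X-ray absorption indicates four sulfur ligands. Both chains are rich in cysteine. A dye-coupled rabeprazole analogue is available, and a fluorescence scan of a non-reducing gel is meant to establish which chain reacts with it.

Start from how a band forms. The probe is apparently activated at zinc and joins a ligand cysteine through a disulfide. Free thiols then attack that bond, including ligands released as zinc departs. In a simple model, the fraction of label still in place is

f = exp(−kSt),

where k is the exchange rate constant, S the effective free thiol concentration and t the time since conjugation. The remainder is lost or relocated, possibly onto the other chain. A final quench only freezes f at its diminished value.

We must therefore shrink S and t from the outset. N-ethylmaleimide (NEM) lowers S while mostly sparing zinc-bound cysteines, and it must remain present to catch newly freed thiols.

Hence, combine 10 µL each of 0.2 mg/mL dimer and fresh 40 mM NEM at pH 7.5, without reductant or chelator. After 10 minutes at room temperature, add 10 µL of 3 µM probe. Allow 2.5 minutes, then add non-reducing sample buffer.

Some sites get alkylated too, so brightness does not give occupancy. The improvement is poorly quantified, so judge it against an NEM-free lane.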